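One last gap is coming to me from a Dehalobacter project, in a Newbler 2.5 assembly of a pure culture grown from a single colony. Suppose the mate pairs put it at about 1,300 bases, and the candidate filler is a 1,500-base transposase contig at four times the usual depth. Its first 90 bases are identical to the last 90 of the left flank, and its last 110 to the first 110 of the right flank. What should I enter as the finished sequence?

Both matches run right out to the last base of the candidate. That matters because the depth and the transposase suggest a collapsed repeat, and in Newbler 2.5 assemblies of mixed Dehalobacter strains such a contig often ends in sequence that suits only one of its locations. At the others, the alignment stops short and leaves a disagreeing tip, which I would have to trace and possibly remove. Here nothing hangs over at either end, so I have nothing to trim, and an ordinary overlap merge is right.

The contig contributes 1,500 minus 90 minus 110, or 1,300 new bases, which agrees with the mate-pair estimate. The length therefore gives me no reason to suspect tandem copies, and a clonal culture gives me no second strain to reconcile.

I'll keep the left flank, append bases 91 through 1,390 of the candidate, and continue with the right flank. Then I'll do the routine mapping of pairs across the two junctions and enter that sequence as the closure.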